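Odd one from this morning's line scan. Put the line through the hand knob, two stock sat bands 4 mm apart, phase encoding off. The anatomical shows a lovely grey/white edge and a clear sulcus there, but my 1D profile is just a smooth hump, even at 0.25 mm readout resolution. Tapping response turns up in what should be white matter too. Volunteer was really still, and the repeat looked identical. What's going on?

My best bet is that your line is much wider than 4 mm. Thick stock sat bands have soft edges, so they can leave a strip twice the gap or more. With phase encoding off, everything at the same readout position adds together, and across perhaps 140 mm of head, even 5% residual signal further out can rival the strip. Both would wash out the anatomy and put activation from neighbouring cortex at apparent white matter positions, identically on every repeat.

The quickest test is to turn phase encoding back on, with the bands, TR and flip angle unchanged and a field of view covering the head. Measure the bright strip's full width at half maximum. Compare the summed signal inside your intended 4 mm with the sum outside, since a dim background can look deceptively harmless. If collapsing the whole image reproduces your hump while the central 4 mm shows the sulcus, you have your answer.

If the strip is broad, step the gap down, into overlap if needed, but only while enough centre signal remains. The right setting varies between scanners. Narrowing also saturates the line itself, so stock bands realistically give 6 to 9 mm. For the hand knob, I'd use thin, sharp bands beside the gap plus thick outer ones. That can reach about 4 mm, but needs pulse programming and, for SAR, a TR near 250 ms.

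If the background is bright, make sure the bands extend past the scalp on both sides, shim locally, and step through saturation flip angles, since stock pulses often miss 90 degrees where B1 is uneven. Doubling up the bands helps if SAR allows, as does fat suppression if the scalp stays bright.

If the strip is narrow and clean, look at geometry next. The hand knob curves tightly, and even a 4 mm wide line crossing it obliquely mixes grey matter, white matter and CSF regardless of readout resolution. Check that the readout runs along the gap, then aim it perpendicular to a flat stretch in both planes. Judge by the sulcus and the activation, because FLASH may have little grey/white contrast.

Should suppression remain poor, reconstruct from only the nearest coil elements, which you can try on this morning's raw data. Beyond that, use a spin-echo line with crossed excitation and refocusing slices, accepting lower BOLD sensitivity.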